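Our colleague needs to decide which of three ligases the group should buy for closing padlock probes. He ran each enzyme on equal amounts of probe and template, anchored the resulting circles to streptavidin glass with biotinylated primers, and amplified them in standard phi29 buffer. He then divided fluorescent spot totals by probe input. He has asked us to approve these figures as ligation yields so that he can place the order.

Taken at face value, these yields would blame the ligases for circles that the imaging missed, and could misrank enzymes that perform similarly. Standard buffer lets products spread across this surface into ragged, faint objects. Many fall below threshold, while those with several peaks may be scored repeatedly.

Before ordering, he should repeat the readout with 15% PEG 4000 present throughout amplification. That means 15 µl of 50% stock per 50 µl, with 1× phi29 buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase, for two hours at 37 °C. Nearly every anchored circle should then appear as a single bright, round spot. Compaction oligonucleotides would recover far fewer.

He must also account for capture, which loses about half the circles. Digital PCR across the ligation junction, run on the applied and unbound material, gives the number captured by subtraction. Once whole-well spots approach that number, he can calculate ligation yield as total spots ÷ capture fraction ÷ probes applied, and choose the enzyme on that basis.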